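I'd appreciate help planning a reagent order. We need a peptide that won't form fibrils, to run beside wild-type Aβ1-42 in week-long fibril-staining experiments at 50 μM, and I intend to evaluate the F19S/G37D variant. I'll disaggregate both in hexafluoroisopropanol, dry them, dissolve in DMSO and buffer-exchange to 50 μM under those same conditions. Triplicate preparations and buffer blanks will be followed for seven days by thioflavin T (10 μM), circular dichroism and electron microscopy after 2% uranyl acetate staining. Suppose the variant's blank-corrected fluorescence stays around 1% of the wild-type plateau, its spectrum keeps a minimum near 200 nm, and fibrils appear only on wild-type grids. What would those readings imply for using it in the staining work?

Those readings would show that F19S/G37D is a suitable non-fibrillising control for your staining work, at 50 μM for up to seven days under the conditions tested. I would order it on that basis.

The reading that most needs a second thought is the low thioflavin T signal. A sequence change can produce fibrils that bind the dye poorly, so 1% of the wild-type plateau would not settle the matter alone. For that to mislead you here, though, the fibrils would also have to escape two methods that do not depend on the dye. Substantial conversion to β-sheet would replace the minimum near 200 nm with one near 218 nm, and fibrils would show up in uranyl acetate whether or not they bound thioflavin T. You would be seeing neither. The persistent spectrum also shows that peptide is still in solution and largely disordered, so the empty grids are not explained by having lost it during buffer exchange.

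The wild-type preparations supply the positive control. They go through the same disaggregation and handling, reach a fluorescence plateau and give visible fibrils, which shows that the conditions support assembly and that your methods detect it.

The outcome also makes chemical sense. Replacing phenylalanine 19 with serine weakens the central hydrophobic segment that drives assembly, and aspartate at position 37 puts a charge into the C-terminal region that normally packs tightly within the fibril.

Because you would have tested the concentration, conditions and duration you intend to use, no extrapolation is needed. Prepare the two peptides side by side in the same way for the staining experiments, and expect fibril staining with the wild type and close to background with the variant.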